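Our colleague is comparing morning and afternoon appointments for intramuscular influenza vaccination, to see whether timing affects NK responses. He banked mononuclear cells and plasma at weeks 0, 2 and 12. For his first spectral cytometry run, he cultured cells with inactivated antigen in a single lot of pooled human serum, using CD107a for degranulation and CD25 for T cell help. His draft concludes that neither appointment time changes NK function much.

The conclusion is premature, because this assay would look nearly flat even if vaccination had an effect. Influenza-specific IgG in the pool supports both markers at every visit, while the participants' new antibodies never reach the wells. Moreover, CD25 induction depends on IgG and type I interferon, but not detectably on IL-2. The most important repairs are to read IFN-γ for cellular effects and to test participants' plasma for antibody effects.

1. Divide a batch-tested AB serum lot. Pass one part through protein G Sepharose, sterile-filter it, and confirm by ELISA that about 95–98% of influenza-specific IgG is gone. Make 10% medium from each part.
2. Thaw all of a participant's visits together and rest them for 4–6 hours without cytokines. Concentrate on week 2, as enhancement fades by week 12.
3. Incubate 200,000 cells per well for 18 hours in both media, with and without antigen. Include anti-CD107a throughout, and add monensin and brefeldin A at hour 15. If pilot signals are weak, supplement with 12.5 pg/ml IL-12 and 10 ng/ml IL-18, alongside cytokine-only controls.
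4. Subtract the matched control from each percentage positive. The cellular change is post-vaccination minus baseline within a medium. The IgG contribution is intact minus depleted.
5. Compare appointment groups within cytomegalovirus and CD57 strata. Seropositive people show little antigen-driven IFN-γ boost, so add wells with 5 ng/ml IL-12 plus 50 ng/ml IL-18, where their enhancement appears.
6. Measure CD107a on the same baseline cells with autologous week 0 and week 2 plasma, using split antigen for six hours. Analyze vaccine types separately, then repeat with whole inactivated virus or 18-hour cultures.
7. Confirm that depletion reduces CD107a and CD25 but spares IFN-γ, and that anti-IL-2 reduces IFN-γ against an isotype control.

Depletion is not known to expose a hidden vaccine effect on his original markers. Plasma can raise CD107a after injection, but results across laboratories conflict, so he must establish the direction himself.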